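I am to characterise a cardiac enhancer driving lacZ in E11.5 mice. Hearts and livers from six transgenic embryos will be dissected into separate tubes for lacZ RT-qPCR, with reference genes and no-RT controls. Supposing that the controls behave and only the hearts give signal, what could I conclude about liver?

This would be a negative from a coloured organ beside a positive one. When signal is judged by eye, natural colour can hide it and a neighbour can get the credit. That is probably why whole-mount X-gal scoring can miss E11.5 liver activity, and why those negatives need sections, embedded without xylene to preserve the stain.

But such masking requires someone to be looking for colour with the organs in place. Mine will be in different tubes, and I am measuring purified RNA. Liver signal can neither lie behind the heart nor be lost against red tissue. I can read the result as usual, without adding histology, and report reporter transcript in heart and none detectable in liver at E11.5.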